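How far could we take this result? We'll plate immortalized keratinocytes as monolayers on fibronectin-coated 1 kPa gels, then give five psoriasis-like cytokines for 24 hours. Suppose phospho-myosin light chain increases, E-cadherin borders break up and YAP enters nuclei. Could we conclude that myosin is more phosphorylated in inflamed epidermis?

Best answer: Your model imitates one property of the tissue, softness, while leaving out its architecture. When a signal sits on different structures in model and tissue, one treatment can push it in opposite directions.

Monolayer cells pull on matrix adhesions, which inflammation enlarges. Suprabasal cells rely on junctions, which it weakens. That explanation is unproven, but your conclusion would probably be backwards: these cytokines raise phospho-myosin in monolayers from 0.5 to 50 kPa, yet lower its staining in reconstructed epidermis at 24 hours. The tissue evidence comes mainly from one cell line.

Broken junctions and nuclear YAP occur in both models, so neither supports a rise. Limit your claim to monolayers, and stain treated and untreated reconstructed epidermis for both phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain. Compare background-subtracted intensity overall and by layer, expecting weaker signals and fragmented outlines in the spinous and granular layers.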